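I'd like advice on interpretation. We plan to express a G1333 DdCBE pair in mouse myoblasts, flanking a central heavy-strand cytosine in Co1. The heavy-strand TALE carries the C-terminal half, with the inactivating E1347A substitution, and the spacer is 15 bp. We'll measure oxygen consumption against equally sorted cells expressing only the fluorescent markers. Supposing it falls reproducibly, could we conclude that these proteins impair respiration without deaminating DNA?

Your layout resembles one that causes trouble. Tethered halves of an enzyme can favour one side of a substrate, probably because their placement sets how the whole enzyme faces. An active G1333 editor prefers the strand opposite the one recognised by the TALE bearing G1333-C. Built like yours, it could miss much of its target while editing the other strand, so a quiet target wouldn't exclude deamination.

That preference needs a working active site, though, and E1347A removes the catalytic glutamate. Your pair has no activity to direct at either strand. Run it as designed, with independent transfections and oxygen consumption normalised to cell number. A reproducible fall would show that expressing these proteins impairs respiration by some route other than their deaminase activity.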